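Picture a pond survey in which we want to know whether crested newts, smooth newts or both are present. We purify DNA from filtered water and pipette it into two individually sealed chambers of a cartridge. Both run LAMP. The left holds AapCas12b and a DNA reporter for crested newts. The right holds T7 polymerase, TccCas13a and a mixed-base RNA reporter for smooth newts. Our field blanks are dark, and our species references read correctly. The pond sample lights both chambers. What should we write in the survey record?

Before you answer, ask which enzyme can reach which reporter. There is a circumstance in which I would question this double positive, and that is when everything shares the same liquid. AapCas12b, once switched on by its target, can chew through mixed-base RNA, though it leaves poly(U) alone. One species could then give you two signals. Some groups encounter this and others do not, so if you ever build a shared reaction, try the Cas12b target by itself and see whether the RNA reporter responds.

Now look at our cartridge. The chambers are individually sealed. Cas12b is on the left, the RNA reporter is on the right, and an enzyme cannot cut something on the other side of a wall. Swapping enzymes or reporters would gain us nothing.

So we read it in the ordinary way. Compare each chamber with its corresponding blank, confirm that its positive control worked, and apply its established threshold. Both chambers are positive, so we record that DNA from both newt species was detected.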